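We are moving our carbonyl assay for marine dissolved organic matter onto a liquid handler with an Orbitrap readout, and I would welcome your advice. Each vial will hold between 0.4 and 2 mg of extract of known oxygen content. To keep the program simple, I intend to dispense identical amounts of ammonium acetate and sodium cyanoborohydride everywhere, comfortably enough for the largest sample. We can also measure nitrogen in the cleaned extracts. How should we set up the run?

Scale the reagents to each vial. With a fixed addition, your smallest sample receives five times the equivalents of your largest. Labeling passes through a maximum, and an overshoot of that size can remove roughly half the nitrogen-containing signal. Less nitrogen ends up in the extract too, so changing spectrometers will not cure it.

Have the program calculate oxygen in millimoles as milligrams × oxygen fraction / 16, and keep the sample at 2 mg per mL of anhydrous methanol under argon. Begin with pooled extract, dispensing 2, 10 or 50 equivalents of ammonium acetate, followed 30 minutes later by 0.4, 2 or 10 of cyanoborohydride, respectively. Include replicate vials without reagents. After 48 hours, evaporate and acidify to pH 2 in a fume hood, as hydrogen cyanide may form, then extract.

Adopt the ratio at which the Orbitrap's nitrogen-containing signal and your nitrogen measurement both reach their maximum. Expect something near 10/2, although that is not established for seawater. To push conversion further, schedule a week-long reaction and budget for lower carbon recovery.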